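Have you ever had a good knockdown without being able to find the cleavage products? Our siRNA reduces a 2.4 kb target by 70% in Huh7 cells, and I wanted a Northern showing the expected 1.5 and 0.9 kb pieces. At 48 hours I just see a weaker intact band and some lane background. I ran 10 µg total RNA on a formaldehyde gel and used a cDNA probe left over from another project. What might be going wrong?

Good knockdown without visible fragments is common, and most likely yours are simply being destroyed too quickly. After Ago2 cuts, XRN1 removes the 3′ piece and the exosome clears the 5′ piece. Deplete XRN1 for 48 hours before adding your siRNA, confirming by Western, and look for the 3′ fragment first. Harvest at 6, 12 and 24 hours, since by 48 the initial pool of target has long been cleared.

The leftover probe is the next suspect, and the quickest to check. Sequence or map it, because it may cover only one fragment. I'd make antisense riboprobes of 300 to 500 nucleotides for each side of the cut.

Sensitivity may also be limiting, as background easily hides a band at a few percent of full-length intensity. Load 20 to 30 µg total RNA, or 2 µg poly(A)-selected RNA for the 3′ piece only, and finish washing in 0.1× SSC with 0.1% SDS at 68°C. Include a nontargeting siRNA lane and dilutions of a synthetic fragment to establish your detection limit.

If the blot stays blank, use 5′ RLM-RACE, omitting the phosphatase and decapping steps. Junctions opposite guide positions 10 and 11 demonstrate cleavage, and I'd start there if that proof is all you need.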